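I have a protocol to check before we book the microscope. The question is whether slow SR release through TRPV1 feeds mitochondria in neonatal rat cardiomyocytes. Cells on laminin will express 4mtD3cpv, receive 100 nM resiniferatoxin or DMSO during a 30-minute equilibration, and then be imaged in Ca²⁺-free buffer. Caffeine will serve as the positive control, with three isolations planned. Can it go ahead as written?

The event we want is a seep, and the control is a flood. An instrument can see the second while the first stays within its noise. We also look only once, late, and cells under sustained stimulation have time to move away from their initial response.

Caffeine dumps the store, so it says little about sensitivity. A leak opposed by SERCA might leave the matrix near 0.1 µM, where a sensor with a Kd of 0.6 µM changes little. We could write "no transfer" with every control in order.

What do I actually know? In H9c2 cells, 4mtD3cpv sees ATP responses yet misses the TRPV1 rise, probably because that rise sits too low on its binding curve. Two other facts about that line couldn't be guessed: release may take about 10 µM resiniferatoxin, and after 30 minutes matrix Ca²⁺ is lowered. Primary myocytes may differ, but if they don't, this schedule could give us the wrong sign.

I'll send it back with changes. We should express mito-R-GECO1, which picks up the H9c2 rise, and titrate up to 10 µM against an SR-targeted sensor. We should equilibrate without drug, take a baseline, and add it on the stage, imaging every 5 seconds for several minutes. Vehicle runs and a parallel matrix pH check go alongside, and each recording should end with 1 µM ionomycin.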